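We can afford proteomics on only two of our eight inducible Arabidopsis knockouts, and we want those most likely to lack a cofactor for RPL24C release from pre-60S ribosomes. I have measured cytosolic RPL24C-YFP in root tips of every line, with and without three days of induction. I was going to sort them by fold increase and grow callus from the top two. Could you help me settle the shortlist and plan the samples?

Hold off on the shortlist, because that sorting could put your real cofactors last. Unlike its yeast and human counterparts, Arabidopsis RPL24C-YFP is plentiful in the cytosol normally and loses signal there when release stalls. Reversing the order is also unsafe, since reduced synthesis or degradation could cause dimming without retention.

Put YFP-NOG1-1 into the eight backgrounds. It ordinarily sits in the nucleolus, and its departure from particles is thought to depend on RPL24C removal. Make sure each uninduced line has little cytosolic signal, then repeat your day-three imaging with constant settings. Rank lines by their gain in background-subtracted mean cytosolic intensity. This readout rests on little imaging data and has no established cutoff, so advance only lines that clearly exceed the scatter among your control roots.

For the best two, harvest callus six days after induction alongside uninduced callus. Collect cytosolic 60S fractions from sucrose gradients and normalize the mass spectrometry data to total signal. Pursue a gene as a release cofactor if RPL24C is enriched along with NOG1-1 and BUD20.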